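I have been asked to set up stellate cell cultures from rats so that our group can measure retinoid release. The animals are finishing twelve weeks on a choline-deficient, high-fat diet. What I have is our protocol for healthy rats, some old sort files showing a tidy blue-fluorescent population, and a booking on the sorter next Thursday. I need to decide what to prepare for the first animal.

My first concern is whether the tissue will arrive carrying bacteria. In mice on the amino acid-defined version of this diet, preparations can be persistently contaminated despite handling that keeps chow cultures clean. The gut is the likely source, so filtering solutions would not help.

I cannot assume rats behave likewise. I will first culture one diet preparation without antibiotics beside a chow preparation and a buffer-only well, checking daily and saving liver for 16S qPCR. If only the diet culture grows bacteria, I will put penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL into every buffer after EGTA, and keep antibiotics in the medium. These are working mouse doses with unknown effects on longer cultures, so controls get them too, and I will keep inspecting.

The mouse livers also yield fragile, apparently stellate cells full of green-autofluorescent droplets. Assuming fibrosis empties droplets could therefore mislead my retinoid work. I will compare fluorescence under 488 nm excitation with chow, collect any green population separately, and check desmin and rat macrophage markers.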